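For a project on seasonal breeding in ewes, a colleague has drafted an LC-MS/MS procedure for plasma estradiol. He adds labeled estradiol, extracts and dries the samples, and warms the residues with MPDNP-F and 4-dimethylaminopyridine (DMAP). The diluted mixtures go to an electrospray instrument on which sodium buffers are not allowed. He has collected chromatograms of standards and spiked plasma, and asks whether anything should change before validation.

The base deserves a look whenever estradiol is derivatized without carbonate. If the reagent is a sulfonyl chloride, DMAP can cost over half the product with pyridine-3-sulfonyl chloride and roughly a third with dansyl chloride. Those reactions call for quinuclidine in acetonitrile, which gives about the same yield as the buffer.

His reagent, however, is MPDNP-F, an activated aryl fluoride. No sulfonylation takes place, and DMAP promotes this reagent's reaction with estradiol. Quinuclidine also promotes it, but its advantage with sulfonyl chlorides is no reason to switch here. He should keep DMAP and proceed with ordinary validation.

1. He should prepare replicate spiked plasma extracts, dry them fully, and add MPDNP-F and DMAP as his draft specifies.
2. He should vary the DMAP concentration and heating time around those settings, and confirm that the product signal lies on a plateau. Absolute peak areas are the right measure, because the labeled standard reacts alongside the analyte and their ratio conceals changes in yield.
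3. If he needs to claim complete conversion, he should measure the estradiol left unreacted, since a plateau cannot establish that.
4. He should check for ion suppression by infusing preformed derivative after the column while injecting a reaction blank. A dip at the derivative's retention time would call for better separation or cleanup.
5. He should set the divert valve to send early-eluting base to waste.
6. He should calibrate using ratios to the labeled standard, and establish the quantification limit from the precision and accuracy of low-level samples in plasma matrix.

If that limit covers the concentrations he expects outside the breeding season, he can run the flock's samples with the chemistry as drafted.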